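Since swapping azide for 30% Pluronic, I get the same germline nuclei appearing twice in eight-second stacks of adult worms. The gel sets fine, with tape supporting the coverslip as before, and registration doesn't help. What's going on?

The worms are almost certainly moving during the stack, so a nucleus is captured once, shifts, and is caught again in a later slice. Azide paralyzed the muscles, whereas adults can crawl and roll in fully set Pluronic. Holding them also takes friction against the glass, and your tape probably leaves too wide a gap. Ordinary registration can't undo this because the tissue deforms and moves in depth within a single volume.

Movement in gel varies between labs, so stream one plane for 20 seconds before and after changing the mount. Watch whether the body outline moves or only the organs inside. Try these in order:

1. Replace the tape with 30 µm polystyrene beads mixed into the cold gel, and press the coverslip evenly onto them before it sets. Aim to flatten adults 60 to 80 µm wide to half their diameter or slightly less. A 40 µm gap still allows movement, while 15 µm can burst them. Keep sessions to about ten minutes, and check that the gonad looks intact and the worms recover. A 7 to 10% agarose pad with 0.1 µm polystyrene beads is another option.

2. Shorten the stack if the movement is internal, since pumping and gonad sheath contractions can still push the germline around. Aim for one to two seconds by covering only the nuclei nearest the coverslip, using 1 µm steps if resolution allows, and cutting exposure. Use a piezo if you have one, and acquire channels simultaneously or at each plane.

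3. Add a paralytic if the body still moves. Soak worms in 1 to 2 mM levamisole for five to ten minutes, then mount with minimal liquid so you don't dilute the gel. Including the drug in the gel prevents recovery. A common germline alternative is 0.1% tricaine with 0.01% tetramisole.

It also helps to let animals settle for a few minutes and find them in transmitted light, since blue light provokes movement. Take three quick stacks and keep a clean one, discarding any with duplicates from your counts.

If you only need snapshots of nuclear number or position, going back to azide and imaging promptly is reasonable. Avoid it for live dynamics, because it depletes ATP and stops chromosome movement.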